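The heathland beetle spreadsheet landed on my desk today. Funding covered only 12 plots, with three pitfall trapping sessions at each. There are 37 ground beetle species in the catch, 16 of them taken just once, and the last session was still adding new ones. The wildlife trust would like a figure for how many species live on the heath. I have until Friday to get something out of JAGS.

With so many single captures, my worry is believing a tidy fit. I plan an augmented community occupancy model, using Beta(0.001, 1) on inclusion and normal priors of SD 2.25 on the logit community means to restrain runaway intervals.

R-hat will quite possibly look fine. Its really bad values for richness, from over 1.5 up to infinity, belong to surveys that caught nearly everything, where inclusion indicators barely move. Thin data like mine tend to be spared that, while giving broad and frequently exaggerated totals. Convergence alone therefore can't justify quoting a number.

From a trial run, I'll simulate species' occupancy ψ and detection p, then take the mean of [1 − ψ(1 − (1 − p)^3)]^12. If this missed fraction tops about 15–20%, the trust will hear that we found 37, that more may be present, and that the modelled total is unreliable.

I also need enough dummy species that the uppermost tenth between the lowest sampled richness and the ceiling contains under 1% of draws. Thursday is for seeing how far other priors and covariates shift the answer.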